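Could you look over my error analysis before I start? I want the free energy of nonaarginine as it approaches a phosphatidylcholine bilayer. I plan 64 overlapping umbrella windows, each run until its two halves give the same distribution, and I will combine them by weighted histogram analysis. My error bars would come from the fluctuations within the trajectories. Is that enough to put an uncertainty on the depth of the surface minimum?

Yes, it is. Noise taken from simulation statistics causes trouble in this system when you hold it fixed while learning a Gaussian process kernel, because the length scale collapses and spoils the profile. You are combining many converged windows by weighted histograms, so you have no kernel to collapse. Discard equilibration, cut each trajectory into blocks longer than its correlation time, and resample those blocks within each window. Rebuild the profile for each resample, zeroing it in bulk water. Report the standard deviation of the well depth across resamples as your uncertainty.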